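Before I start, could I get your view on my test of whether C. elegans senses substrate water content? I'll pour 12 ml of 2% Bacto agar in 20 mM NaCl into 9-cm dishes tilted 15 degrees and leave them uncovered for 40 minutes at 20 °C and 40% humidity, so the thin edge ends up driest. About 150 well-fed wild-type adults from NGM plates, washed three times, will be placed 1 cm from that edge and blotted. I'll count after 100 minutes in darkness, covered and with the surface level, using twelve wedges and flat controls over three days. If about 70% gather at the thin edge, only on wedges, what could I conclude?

Let's draw the wedge and ask what evaporation leaves behind. Water goes, but salt stays, so the driest agar is also the saltiest. Sodium contaminating the agar would contribute, but we have already added 20 mM NaCl, which is probably the larger source.

How big is the effect? Suppose, roughly, that 40 minutes removes 0.1 mm of water. Where the gel is 5 mm deep, salt rises by 2%. Where it is 0.5 mm deep, salt rises by 25%, to 25 mM, and the very edge goes higher. Diffusion spreads this over about half a centimetre during the assay, softening the gradient and carrying it towards our starting point. We could easily retain a difference of a few millimolar, which worms can follow.

Which way would they go? Well-fed worms seek the salt concentration at which they were raised, and NGM contains about 50 mM NaCl. On a 20 mM plate they should climb the gradient, straight towards the thin edge. Flat controls dry evenly, so they would show no gathering under either explanation.

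We might also wonder about slope or worms getting stuck at the edge. Levelling the surface deals with slope, while a short recording would show whether they approach the edge or merely stall there. Salt is the stronger concern because it predicts exactly the result we are imagining.

So 70% at the thin edge would show a response to something about the wedge, most plausibly salt, and would not establish water sensing. To separate them, we can condition fed worms at low and high salt, say 25 and 100 mM, and test both on 50 mM wedges. Salt chemotaxis predicts opposite preferences, whereas a preference for dryness should keep its direction. We should also test che-1 mutants and measure salt in edge and interior slices. Gathering that survives these tests would make water content, or the gel stiffness accompanying it, a credible cue.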